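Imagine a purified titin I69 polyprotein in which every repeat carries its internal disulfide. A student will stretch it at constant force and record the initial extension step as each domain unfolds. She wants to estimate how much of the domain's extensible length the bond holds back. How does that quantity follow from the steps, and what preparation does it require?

At fixed force, step size is roughly proportional to the length of chain released. Reduced I69 releases about 26 nm. A disulfide keeps the enclosed loop from stretching, leaving about 6 nm. The fraction withheld is therefore approximately 1 − 6/26, or three quarters.

This requires bonded domains. Starting from reduced I69, peroxide alone would join few buried cysteines, and copper would be added. Her repeats already have their bonds, so oxidation is unnecessary. She should pull the stock as it is and calculate 1 − d/26 from her mean initial step d in nanometers.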